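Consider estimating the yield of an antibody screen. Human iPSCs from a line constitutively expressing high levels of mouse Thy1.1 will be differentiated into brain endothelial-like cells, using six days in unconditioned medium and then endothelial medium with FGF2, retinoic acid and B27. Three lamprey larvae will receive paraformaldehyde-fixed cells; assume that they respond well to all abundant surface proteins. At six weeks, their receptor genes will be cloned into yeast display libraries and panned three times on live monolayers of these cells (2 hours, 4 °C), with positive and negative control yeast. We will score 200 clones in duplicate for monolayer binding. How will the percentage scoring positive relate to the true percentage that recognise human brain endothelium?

Lampreys make variable lymphocyte receptors against the foreign molecules on the injected cells, and panning enriches the yeast that hold best to the monolayer. Both steps favour abundant, accessible antigens. Because the same cells are used for immunization, selection and scoring, an antigen peculiar to those cells passes every stage as readily as a true brain endothelial antigen.

Are there enough such antigens to matter? Mouse Thy1.1 is certainly one. It is a GPI-anchored surface protein, highly expressed in this line and absent from human vessels. We have assumed a good response to abundant surface proteins, so receptors against it will enter the library and be enriched. Only those that happen to cross-react with a human endothelial protein would be true hits.

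The differentiation adds a second source. This type of protocol produces cells with a tight barrier but substantial epithelial character, including surface proteins such as EpCAM that brain endothelium lacks. The cells do share some proteins with real vessels, such as GLUT1 and the transferrin receptor, so some binders should be useful. However, nothing in the three rounds favours them over the others. Duplicate scoring confirms only that binding is reproducible, and the control yeast show only that the assay works.

The percentage scoring positive will therefore overestimate the percentage that recognise human brain endothelium, probably substantially. The size of the gap cannot be calculated in advance, since a few dominant antigens may account for most of the 200 clones.

To improve the yield, we should use an iPSC line without the transgene, or deplete the library on an unrelated Thy1.1-expressing cell line, and also deplete it on epithelial cells. To measure the true yield, we must test the selected receptors on human brain sections, counting those that stain vessels identified by an endothelial marker such as CD31.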